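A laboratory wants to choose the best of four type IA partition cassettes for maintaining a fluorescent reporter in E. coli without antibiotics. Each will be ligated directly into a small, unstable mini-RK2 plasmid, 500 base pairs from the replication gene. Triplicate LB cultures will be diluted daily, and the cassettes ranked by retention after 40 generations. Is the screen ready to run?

A ranking of this kind assumes that the candidates leave the test platform undisturbed. That is doubtful whenever a part encodes a protein that spreads outward from its binding site. Such proteins can shut down adjacent genes, and on a compact molecule those genes are often indispensable.

Each candidate here supplies a ParB that can move several kilobases from parS, easily far enough to reach the replication gene. Its score could thus reflect the benefit of partition minus the damage to replication. An excellent cassette might finish last and be discarded.

The vector should be modified first. Place each complete cassette between two symmetric, high-affinity lac operators, with all replication, selection and reporter functions outside them. Add lacIq to the backbone and use medium free of lac inducers. Bound LacI probably acts as a barrier to ParB, but the host's supply cannot be relied upon, and operators without extra repressor may leave retention near background. Since the benefit is not established for every cassette, test all four and the empty vector with and without lacIq, measure copy number by qPCR, and rank the lacIq versions against their matched empty control.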